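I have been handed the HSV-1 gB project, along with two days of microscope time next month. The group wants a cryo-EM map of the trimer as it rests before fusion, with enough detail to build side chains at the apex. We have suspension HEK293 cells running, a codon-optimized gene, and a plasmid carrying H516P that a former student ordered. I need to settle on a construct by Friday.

The ready-made plasmid is tempting, but what would that proline do? It disfavors postfusion gB by breaking the central helix. Closed prefusion gB needs that helix straight too, so I would be selecting the primed intermediate, with kinked helices and an open apex. That spoils the very region we want.

I'll express wild-type residues 31–904 behind a signal peptide and an N-terminal tag, then extract in DDM/CHS at pH 8. This keeps the natural restraints, namely the tethering helix around 90–105 and the membrane-proximal region. Roughly four particles in five should be closed.

That expectation rests on limited evidence from detergent preparations, so I'll subclassify the prefusion-like particles in 3D and count them. Straight, bundled helices under a sealed apex mean closed, while a cracked top means primed.

If I need more uniformity, I'll make S392C/A527C without any proline, pinning domain II to the helix in its closed position. It distorts the loop carrying 392, so I would compare it with wild type. For native side chains, wild type goes first.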